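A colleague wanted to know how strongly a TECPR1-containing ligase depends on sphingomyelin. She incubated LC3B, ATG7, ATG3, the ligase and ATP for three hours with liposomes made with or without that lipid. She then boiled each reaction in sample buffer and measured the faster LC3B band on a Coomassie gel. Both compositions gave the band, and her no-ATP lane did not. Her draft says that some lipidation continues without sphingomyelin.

She should repeat the reactions and pellet the liposomes before any sample buffer goes in. ATG7 uses ATP to AMPylate LC3B, and this soluble intermediate can run with lipidated LC3B-II. Her sphingomyelin-free reaction could therefore show a fast band without containing any lipidated protein. The no-ATP lane cannot settle this, since it lacks both species.

Using precleared proteins, she should add controls without ATG3 and without liposomes, spin everything at about 180,000 × g for 30 minutes, and promptly remove all the supernatant. Each pellet and supernatant should be brought to the same volume, loaded equally and measured within the stain's linear range, with gel background subtracted.

Percent lipidated is 100 × fast pellet band / all LC3B bands in both fractions. A fast supernatant band counts only in the denominator, and its persistence without ATG3 points to AMPylation. The control pellets show how much protein sticks nonspecifically.

Because she is comparing lipid compositions, she should also confirm with a fluorescent lipid tracer that both sediment efficiently. Her claim stands only if the sphingomyelin-free pellet has a fast band above control levels.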